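Serum for cell culture is routinely warmed to 56 °C. In medium made with it, less of the signalling protein Wnt3a is bound to its carrier, afamin, probably because heating damages the carrier. The medium nevertheless still contains Wnt3a.

Cold can mislead too. Two dyes attached to the protein EF-Tu report whether it is open or compact. Freezing and thawing sometimes adds a false compact-looking signal, for unknown reasons. In both cases, a sample's temperature history passes for its natural behaviour.

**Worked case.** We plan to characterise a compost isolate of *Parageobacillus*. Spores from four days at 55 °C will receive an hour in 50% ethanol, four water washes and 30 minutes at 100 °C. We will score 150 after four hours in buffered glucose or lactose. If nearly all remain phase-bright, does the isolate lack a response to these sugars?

Here again, a conventional thermal step precedes the assay, and such steps can alter a sample's least tolerant part without visible harm. The spores stand where the serum or labelled protein stood, and their germination machinery is the part at risk. We could label a responsive isolate unresponsive.

In this genus, the damage happens to require a combination. Ethanol alone activates, as does heat alone, but ethanol and then heat leaves germination at 5% or less. Ethanol may sensitise germination proteins or the inner membrane, though this is unproven.

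The result would therefore say nothing about the isolate's ability. Split three independent crops into untreated, ethanol-only, heat-only and ethanol-then-heat portions. Incubate at 55 °C with and without sugar, starting with 100 mM glucose, and judge the isolate by the singly treated portions.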